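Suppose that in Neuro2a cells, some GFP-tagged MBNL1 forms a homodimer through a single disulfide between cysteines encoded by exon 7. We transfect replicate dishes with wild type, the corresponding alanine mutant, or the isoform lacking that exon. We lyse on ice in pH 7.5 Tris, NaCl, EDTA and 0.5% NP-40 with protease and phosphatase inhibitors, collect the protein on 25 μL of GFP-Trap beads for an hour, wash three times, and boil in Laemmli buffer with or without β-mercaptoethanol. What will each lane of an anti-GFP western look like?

Our lysis buffer contains no reductant, so an existing disulfide should survive capture and washing. Boiling in SDS separates noncovalent partners but leaves that bond intact unless we add β-mercaptoethanol. MBNL1 is roughly 40 kDa and GFP adds 27 kDa, putting the monomer near 70 kDa.

Could crowding on the beads create dimers? Tethered molecules would need exposed cysteines to meet and oxidize, which is slow in the cold with EDTA binding catalytic metals. Any extra exon 7 linkage would only strengthen a band already present in wild type. Changing the pattern would require efficient linkage through other cysteines, which we have little reason to expect in an hour.

Without β-mercaptoethanol, we will therefore see two bands for wild type: the monomer near 70 kDa and a probably weaker dimer near 140 kDa. The alanine mutant will show only monomer, as will the isoform lacking exon 7, which runs slightly lower. With β-mercaptoethanol, all three lanes will show only monomer, with the wild-type dimer collapsed into its lower band.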